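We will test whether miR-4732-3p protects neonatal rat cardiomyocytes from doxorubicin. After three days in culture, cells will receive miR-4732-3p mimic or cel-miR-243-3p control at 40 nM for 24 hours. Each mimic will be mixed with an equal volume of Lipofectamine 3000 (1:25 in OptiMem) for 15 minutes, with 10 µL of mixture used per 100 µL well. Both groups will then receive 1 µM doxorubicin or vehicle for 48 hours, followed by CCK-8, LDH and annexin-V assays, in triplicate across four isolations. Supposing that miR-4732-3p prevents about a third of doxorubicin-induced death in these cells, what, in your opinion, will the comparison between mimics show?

The expected result is less doxorubicin injury with miR-4732-3p than with the control mimic, seen as a higher CCK-8 signal, lower LDH release and fewer annexin-V-positive cells.

Lipid transfection can itself stress primary cardiomyocytes, so could it distort that comparison? It would have to differ between the groups, or kill so many cells that little remained to rescue. Each well receives 5 µL of a 1:25 dilution, or 0.2 µL of Lipofectamine 3000, which is an ordinary amount for a 100 µL well. Both groups get the same lipid and RNA doses for the same time, and each has its own vehicle wells. Any modest transfection injury is therefore a shared background against which doxorubicin's effect is measured.

The comparison should show the protection, with about a third less doxorubicin-induced death in the miR-4732-3p wells. For illustration, if death rises from 10% to 40% with the control mimic, it should reach about 30% with miR-4732-3p. LDH and CCK-8 should agree in direction, though not necessarily by the same fraction.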